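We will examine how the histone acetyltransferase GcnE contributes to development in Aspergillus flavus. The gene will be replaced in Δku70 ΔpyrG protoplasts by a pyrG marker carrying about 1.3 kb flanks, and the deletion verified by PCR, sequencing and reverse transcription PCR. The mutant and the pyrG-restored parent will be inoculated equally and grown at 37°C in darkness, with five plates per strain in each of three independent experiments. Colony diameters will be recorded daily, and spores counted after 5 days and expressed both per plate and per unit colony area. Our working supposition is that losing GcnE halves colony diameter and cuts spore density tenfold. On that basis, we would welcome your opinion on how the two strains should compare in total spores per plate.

Total spore yield is colony area multiplied by spore density. For roughly circular colonies, halving the diameter leaves one quarter of the area, and each unit of that area carries one tenth as many spores. This assumes the parent has not been constrained by the plate edge by day 5, which the daily measurements will show. Reporting both measures usefully separates reduced growth from reduced sporulation.

An unintended change during transformation could in principle contribute to the phenotype. However, the Δku70 background strongly suppresses ectopic integration, the replacement will be verified, and the comparator also has pyrG restored. A chance mutation with such large effects is unlikely, whereas impaired growth and conidiation are natural consequences of losing a major chromatin regulator. Nor would the cause alter the yield that follows from the supposed diameter and density.

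The mutant should therefore produce about fortyfold fewer spores per plate, or roughly 2.5% of the parent's total.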